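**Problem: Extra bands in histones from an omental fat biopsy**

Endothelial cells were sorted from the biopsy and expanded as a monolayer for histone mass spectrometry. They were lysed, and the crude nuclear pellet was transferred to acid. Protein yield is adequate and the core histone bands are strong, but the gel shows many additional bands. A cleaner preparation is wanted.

Wash the nuclei twice in cold lysis buffer before adding acid, checking microscopically that the cells have broken. Cytoplasmic carryover is the likely source of the background. Then extract with 0.2 M sulfuric acid as usual.

Nuclear isolation becomes a liability with scarce mature adipocytes, which are packed with oil and yield more histone when homogenized whole in 0.33 M acid. Cultured endothelial cells have no such fat load, whatever tissue supplied them. Keep the nuclear step, since dropping it here would add contaminants.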